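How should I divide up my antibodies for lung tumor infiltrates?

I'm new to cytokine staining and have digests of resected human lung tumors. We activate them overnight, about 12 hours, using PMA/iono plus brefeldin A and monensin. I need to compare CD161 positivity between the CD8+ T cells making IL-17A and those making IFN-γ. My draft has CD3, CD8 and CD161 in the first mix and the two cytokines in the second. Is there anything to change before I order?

Move CD161 to the second mix. Although it is a surface receptor, PMA/iono drives its surface level down sharply, seemingly because cells take it inside. Your draft would put genuine CD161+ responders in the negative gate for both cytokines. Staining permeabilized cells wins back at least a portion of them.

Order clone DX12 and a Foxp3/transcription factor buffer set, since that pairing has worked after fixation. You would need to validate anything else.

1. Keep some of every digest unstimulated, and stain it the same way.
2. Use a fixable viability dye, then your first mix, now just CD3 and CD8.
3. Fix, permeabilize and add Fc block.
4. Incubate for 30 minutes at 4°C with CD161, IL-17A and IFN-γ antibodies diluted in perm buffer.
5. Wash twice with perm buffer and acquire.
6. Gate against fluorescence-minus-one controls that were also permeabilized, and look for stickiness on cells that should lack CD161.
7. Within CD8+ T cells, compute CD161+ IL-17A+ cells / all IL-17A+ cells, and the equivalent for IFN-γ. Label the results "surface + intracellular CD161."

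There isn't good evidence on how much you will gain, so find out with a few patients. Run four tubes each, crossing stimulated or unstimulated with CD161 in the first or second mix. Retention for each mix is stimulated %CD161+ divided by unstimulated %CD161+, and the second mix should land closer to one. If both stay low, check how many cells are dying and cut the incubation time.

Your two unstimulated tubes should roughly match. A lower second-mix value suggests that processing harmed the epitope. A higher one suggests background or CD161 that was already inside.

Finally, recovery may be partial, and you can't tell internalized receptor from new receptor held up by the inhibitors. Sort before activating if the original phenotype matters.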